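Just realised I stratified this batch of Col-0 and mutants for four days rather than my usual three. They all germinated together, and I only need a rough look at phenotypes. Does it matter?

No, that's fine. Three and four days are both well within the usual stratification range for Arabidopsis, and the point is to get even germination, which you have. Since Col-0 and the mutants had the same treatment, you can compare them as normal.

Count seedling age from when the plates came out of the cold, note the extra day in your records, and score them at your usual age. It would only deserve more thought if you were studying dormancy or germination itself.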